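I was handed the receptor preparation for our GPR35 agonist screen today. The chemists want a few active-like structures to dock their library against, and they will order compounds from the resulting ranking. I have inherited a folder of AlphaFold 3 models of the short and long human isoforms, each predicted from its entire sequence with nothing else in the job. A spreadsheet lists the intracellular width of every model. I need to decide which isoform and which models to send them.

The natural first move is to sort by width, take the widest models, and tidy away their floppy ends. But I would risk selecting exactly those in which AlphaFold 3 has pushed the C-terminal tail into the effector cavity. Even at low pLDDT, that tail can substitute for a G protein and bias the helices outward. Tidying the file would leave that geometry intact, and we might buy compounds on the strength of it.

I will therefore view the tails first, count the insertions, and see whether they cluster at the top of the spreadsheet. I know of no reliable rate or displacement to assume.

The real fix is to predict again from sequences ending just after helix 8. I will choose one boundary for both isoforms from solved structures and the pLDDT drop, confirm that the helix survives, and try a second cut nearby. Each isoform keeps its own mature N-terminus. I will flag models where it enters the ligand pocket, since that could affect both opening and docking.

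I need 100 models per isoform at each length, from 20 seeds with five apiece. I will calculate the Cα distances for generic positions 3.50 to 6.36 and 5.58 to 8.47, plus two across the ligand pocket. Both pairs go into two-dimensional histograms alongside experimental active and inactive structures, borrowed from relatives where necessary.

If the wide group disappears without the tail, I will suspect the tail and withhold those models. If it persists, N-terminal docking and training bias remain possible explanations. Only then will I compare the truncated isoforms and choose representatives near the active references on both plots. If none qualify, I will say so.

My handover will explain that these are candidate conformations whose frequencies are not equilibrium populations. Any purchased hits will still need a recruitment assay.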